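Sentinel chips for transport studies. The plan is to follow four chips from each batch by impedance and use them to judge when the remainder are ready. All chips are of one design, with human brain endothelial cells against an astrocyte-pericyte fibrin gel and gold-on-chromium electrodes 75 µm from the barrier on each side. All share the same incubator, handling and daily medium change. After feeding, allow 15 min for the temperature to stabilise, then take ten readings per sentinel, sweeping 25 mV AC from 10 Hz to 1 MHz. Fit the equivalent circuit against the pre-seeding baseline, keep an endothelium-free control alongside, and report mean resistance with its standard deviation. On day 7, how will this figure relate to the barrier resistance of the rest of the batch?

The sentinels share their design, cells and culture history with the rest of the batch, so the main way they could differ is through being measured. With electrodes this close, it is worth checking whether repeated sweeps could injure the endothelium. The applied 25 mV across 150 µm gives an average field of roughly 1.7 V/cm, compared with the hundreds of volts per centimetre used for electroporation. Even if the whole voltage fell across a single cell membrane, it would be well short of the roughly 0.2 to 1 V needed to open pores. Power dissipation is of the order of microwatts or less, so heating is negligible, and such a small alternating signal drives no appreciable electrolysis at gold. There is therefore no meaningful injury to accumulate over a week.

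The fixed wait after feeding keeps readings comparable, while the baseline and endothelium-free control separate the cell layer from the electrodes, medium and gel. Average the ten readings within each chip first, then calculate the mean and standard deviation across the four chips. The standard error of that mean is half the standard deviation.

On day 7, the sentinel mean should be a fair estimate of the barrier resistance of the remaining chips, with individual chips scattered above and below it by ordinary chip-to-chip variation. Use it without correction to judge whether the batch is ready.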